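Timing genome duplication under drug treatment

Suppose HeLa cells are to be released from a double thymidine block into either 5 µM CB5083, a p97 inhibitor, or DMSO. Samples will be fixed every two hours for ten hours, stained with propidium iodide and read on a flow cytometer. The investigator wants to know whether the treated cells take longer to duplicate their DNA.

Most people would begin by stacking the DNA histograms in time order and watching the peak travel from G1 content to G2 content. For this experiment, that is the right analysis.

DNA histograms do mislead when CB5083 is given to asynchronous human cells. After six hours at 5 µM, synthesis is reduced and S phase is strongly delayed, yet the distribution looks normal. Such cultures contain cells at every stage from the outset, so a cohort must be marked with EdU before treatment to see how far it travels.

Here, the thymidine block supplies the cohort. The cells start together near the beginning of S phase, and any DNA they gain moves the whole peak. Slow replication will appear directly as a peak that trails the control.

1. Fix a sample at release to establish the starting position. Include an untreated, unsynchronized sample to locate the G1 and G2 peaks.
2. Collect drug and DMSO samples side by side at each planned time.
3. Stain similar numbers of cells with propidium iodide and RNase, and acquire them on a linear scale at identical settings.
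4. Exclude debris and doublets, then record the mean DNA signal of the released population.
5. Subtract the G1 peak signal and divide by the distance between the G1 and G2 peaks. This gives roughly the fraction of the genome copied.
6. Plot that fraction against time. End each curve when cells begin dividing, because their daughters return to G1 content and pull the mean down.
7. Repeat with independent releases and compare the slopes.

Use the propidium iodide series as planned. If the treated population approaches G2 content more slowly than the DMSO population, conclude that the drug delays genome duplication.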